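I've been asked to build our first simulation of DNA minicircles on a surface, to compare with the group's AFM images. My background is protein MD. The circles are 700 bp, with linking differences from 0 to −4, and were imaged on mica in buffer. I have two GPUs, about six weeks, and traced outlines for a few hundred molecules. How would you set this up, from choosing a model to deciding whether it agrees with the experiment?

I'd use oxDNA2, equilibrating the circles in solution and then adsorbing them onto an attractive plane. It captures twist, writhe and the kinks or bubbles you may get at −4 (superhelical density about −0.06). Atomistic MD won't sample these shapes in six weeks.

- In week one, build circles with tacoxDNA, relax them and verify their linking numbers. Define zero using the model's own helical repeat, about 10.5 bp per turn. Start with sequence-dependent parameters, your imaging temperature, 0.15 M salt and a timestep of 0.003 simulation units.
- In week two, run five to ten replicas per topoisomer, initially 10⁸ steps each. Use the autocorrelation of writhe and radius of gyration to set the final length.
- In weeks three and four, add a repulsive wall with short-range attraction, scanning roughly 0.05 to 1 kT per nucleotide. Compare weak adsorption, which permits rearrangement, with rapid trapping, aiming for 100 independent depositions per topoisomer. Ask which ion was used. Nickel tends to trap, while magnesium allows more equilibration and can remove most supercoil crossings as the linking deficit shifts from writhe into twist. Record both before and after adsorption. A smooth plane lets DNA slide indefinitely, so take trapped shapes soon after landing.
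- In weeks five and six, make height maps, dilate them with a tip matching the measured DNA width, add your pixel size and noise, and trace them exactly like the real images.

Check contour length first (about 238 nm), then compare distributions of radius of gyration, aspect ratio and crossing count. Since oxDNA has neither mica nor explicit divalent ions, tune the surface on the relaxed circles alone and predict the rest. I'd call it agreement if the trend with linking difference matches and discrepancies are comparable to bootstrap uncertainty and variation between depositions.

If sampling is too slow, switch to a twistable wormlike chain, sacrificing kinks and bubbles. Also ask for a gel of the imaged samples now, because nicked circles look relaxed and could make a good model seem too compact. If intact circles are still more open than predicted, the surface may be changing DNA's preferred twist. Try fitting one linking difference offset on a single topoisomer and testing it on the others.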